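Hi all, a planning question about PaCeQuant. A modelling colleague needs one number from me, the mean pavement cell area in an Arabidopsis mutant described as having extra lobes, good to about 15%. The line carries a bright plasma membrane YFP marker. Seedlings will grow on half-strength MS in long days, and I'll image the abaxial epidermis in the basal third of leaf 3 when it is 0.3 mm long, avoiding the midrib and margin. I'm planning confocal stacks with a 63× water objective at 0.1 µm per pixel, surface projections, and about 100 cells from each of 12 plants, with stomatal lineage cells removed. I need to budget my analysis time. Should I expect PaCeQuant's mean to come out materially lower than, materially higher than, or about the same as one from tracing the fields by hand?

My first worry is the extra lobes, since automatic segmentation could cut across narrow necks and turn one cell into several small ones. But the basal third of a 0.3 mm leaf 3 is still proliferating, so its cells should be small and nearly polygonal. Lobing develops mainly as cells expand, starting near the tip, and even this mutant should offer few necks to cut here.

Could missed walls merge cells and push the mean up? New walls are thin, but the signal comes from a bright membrane marker, and 0.1 µm pixels sample it generously. Surface projection should keep out the underlying cell outlines, and avoiding the midrib and margin removes the worst curvature. For scale, inflating the mean by 15% would require losing about 13 of every 100 cells to mergers, which seems unlikely with such images.

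Small cells do make me wonder about the minimum size filter. Assuming typical areas of 30 to 100 µm², though, each covers 3,000 to 10,000 pixels, so these are substantial objects, and many of the tiniest cells belong to the stomatal lineage and are being removed anyway. The cutoff deserves a glance, but gives me no reason to predict a large bias. Boundary placement matters little too: on an assumed 7 µm square cell, losing one pixel all round costs about 6% of the area.

Dropping cells that touch the image edge favours small ones, and recognising stomatal lineage cells is difficult at this age, but both affect hand tracing of the same fields as well.

I expect about the same mean, within your 15%, and I'm fairly confident of that. I would budget for automated analysis plus the stomatal lineage removal, just confirming on the first field that the size cutoff lies below your smallest pavement cells.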